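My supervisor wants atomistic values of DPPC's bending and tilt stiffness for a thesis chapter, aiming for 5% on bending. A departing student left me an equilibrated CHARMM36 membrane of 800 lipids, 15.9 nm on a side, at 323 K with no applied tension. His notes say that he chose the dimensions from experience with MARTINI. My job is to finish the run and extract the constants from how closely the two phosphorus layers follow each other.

His dimensions won't transfer. The layers lose their coupling near qd = 0.82 nm⁻¹ here, roughly 25% below MARTINI's value. Under the 0.9qd cutoff, I have only 0.40 and 0.56 nm⁻¹ for three unknowns, regardless of duration.

I'll expand to 1,800 lipids (L ≈ 24 nm) and budget at least a microsecond. After Fourier transforming both surfaces, I'll fit their cross-spectrum C with L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], solving for qd and both moduli together. Support for this size is thin, so I'll enlarge again if my fitted cutoff admits fewer than four magnitudes.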